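Crystallographers who fuse a peptide to its binding protein, and add a kinase to phosphorylate it, expect to find that peptide in the binding groove. Sometimes the connecting linker sits there instead, backwards, probably because the kinase phosphorylated it too. A blurry map conceals the substitution. Preparation, in other words, can create a convincing impostor.

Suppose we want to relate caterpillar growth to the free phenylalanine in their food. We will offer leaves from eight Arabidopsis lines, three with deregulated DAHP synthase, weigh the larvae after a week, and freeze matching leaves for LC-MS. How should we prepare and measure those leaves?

Some of our samples are loaded with a near relative of the target, and chemical conditions reach bystanders as readily as targets. Our linker is the precursor arogenate, our kinase is mild acidity, and our blurry map is a mass reading taken alone. We would credit three diets with phenylalanine made at the bench, distorting its relationship with growth.

Crystallographers can redesign their linker, but we must preserve ours. Plain water converts about half the arogenate to phenylalanine during phase separation. So extract in cold methanol and chloroform, then separate with 1% 2-amino-2-methyl-1-propanol at pH 10. Take up the freeze-dried upper layer in 80% methanol with 1 mM NaOH. Finally, resolve the compounds by zwitterionic HILIC and identify phenylalanine by retention time, since surviving arogenate produces the same ions inside the spectrometer.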